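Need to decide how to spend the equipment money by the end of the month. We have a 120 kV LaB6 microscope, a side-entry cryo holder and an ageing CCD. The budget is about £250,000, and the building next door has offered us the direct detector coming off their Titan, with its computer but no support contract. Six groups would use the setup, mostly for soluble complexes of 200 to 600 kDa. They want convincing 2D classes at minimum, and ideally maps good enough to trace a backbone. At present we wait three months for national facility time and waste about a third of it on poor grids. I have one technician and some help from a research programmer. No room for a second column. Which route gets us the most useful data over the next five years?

I would keep the column and buy a supported counting detector designed for 100 to 120 kV. Get installed quotes now, starting with Gatan's Alpine and comparing Quantum Detectors and DECTRIS, because your budget may be tight. Try to reserve £30,000 to £40,000 for holder servicing, anticontamination, a GPU workstation and storage. Make the order conditional on SerialEM integration and an apoferritin acceptance test on your column.

Expect convincing 2D classes from good samples and often 5 to 8 Å maps. Backbone tracing is possible for the best specimens, but source coherence, holder drift and dewar refills will keep it from being routine. The dependable gain is screening, since recovering the wasted third gives you up to 50% more useful national facility time.

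The Titan detector is the better route if those quotes don't fit, provided it counts electrons and its software runs independently of the Titan. Confirm the model, mounting, cooling and licences this week. Sensors built for 300 kV generally perform worse at 120 kV, partly because more electrons leave large pixel clusters whose centroids miss the entry point. If it exports raw frames, your programmer could try spreading each large event's single count evenly over its pixels, though expect little gain at your resolution. Integration could occupy your technician and programmer for months, with one failure ending the project. If you take it, keep the CCD and a substantial repair reserve.

If neither works, buy a modern scintillator CMOS camera for screening and, if the funding rules allow, prepay time next door.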